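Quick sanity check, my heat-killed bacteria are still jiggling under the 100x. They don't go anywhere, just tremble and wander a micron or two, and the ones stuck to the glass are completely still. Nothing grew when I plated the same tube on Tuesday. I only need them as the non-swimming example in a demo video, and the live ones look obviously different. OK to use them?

Yes, use them. That trembling is Brownian motion, which any bacterium-sized object shows in water, dead or alive. Wandering a micron or two over a few seconds is just what you'd expect, and the cells on the glass are still because they're stuck. Their stillness also tells you that the microscope isn't vibrating. With no growth on the plate and an obvious difference from the live sample, you have all the evidence a demo needs.

The jiggling actually makes them a better example, because beginners often mistake it for swimming. Choose a field with both free and stuck cells, and record 10 to 20 seconds at the same magnification, frame rate and playback speed as the live clip. Show the two side by side with a scale bar and a caption such as "Heat-killed cells: Brownian motion only."

If the free cells start sliding in one direction while you film, that's flow from evaporation or a settling coverslip. Seal the edges with petroleum jelly and give the slide a couple of minutes before recording.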